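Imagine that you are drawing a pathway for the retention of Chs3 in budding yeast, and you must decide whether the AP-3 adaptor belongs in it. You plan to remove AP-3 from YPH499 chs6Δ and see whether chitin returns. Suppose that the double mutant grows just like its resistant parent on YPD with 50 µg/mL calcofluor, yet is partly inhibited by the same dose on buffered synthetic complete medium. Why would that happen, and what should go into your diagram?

Losing AP-3 partly restores chitin in this strain, and the YPD plate can hide that change while the synthetic plate reveals it. Nobody has established why. Cells may make more chitin on synthetic medium, or the buffered plates may challenge them harder through pH or dye availability. So don't erase AP-3 because of YPD. Run both media with dye-free controls, then measure chitin against the parent, normalized to wild type. If it is higher, draw AP-3 as limiting chitin in chs6Δ cells, and leave the synthase's location for a separate experiment.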